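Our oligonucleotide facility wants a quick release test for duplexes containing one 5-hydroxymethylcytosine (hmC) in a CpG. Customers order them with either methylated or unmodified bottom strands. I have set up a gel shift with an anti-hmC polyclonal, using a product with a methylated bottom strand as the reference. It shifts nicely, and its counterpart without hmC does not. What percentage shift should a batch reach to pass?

A single threshold could make you discard good batches. Antibody recognition can depend on the cytosine across the CpG: hmC opposite methylcytosine (mC) or hmC may shift well, while hmC opposite C hardly moves, even with extra antibody. Products with identical hmC content could thus pass or fail according to their bottom strand. Your negative control shows only that mC alone is insufficient for binding.

Make one sequence in five versions: hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C. Anneal with excess unlabelled strand so that stray labelled strands cannot produce a misleading shift, and keep single-stranded hmC DNA as a positive control. Mix 0.75 nM probe with a few micromolar competitor duplex and antibody at 1:100 and 1:200. Leave overnight at 4°C, run a cold native gel, and calculate shifted/(shifted + free). Then extend the titration.

The deciding comparison is hmC/C against hmC/mC. If they differ, do your release test on the hmC strand before annealing. Support for this effect is limited to one polyclonal, so repeat the comparison for new lots and sequence contexts.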